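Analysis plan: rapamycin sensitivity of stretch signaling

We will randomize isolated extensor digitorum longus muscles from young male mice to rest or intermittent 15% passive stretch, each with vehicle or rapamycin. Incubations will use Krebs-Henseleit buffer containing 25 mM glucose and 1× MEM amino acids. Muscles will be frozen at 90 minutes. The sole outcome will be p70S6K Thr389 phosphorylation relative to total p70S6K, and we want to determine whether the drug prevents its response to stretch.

The choice of medium was reviewed against the outcome. In this buffer, stretch activates mTOR without producing a detectable increase in protein synthesis. A study of stretch-induced synthesis would therefore need high-glucose DMEM, in which both responses occur, together with direct measurement of tracer incorporation.

Our outcome is phosphorylation itself. Thr389 responds to stretch in supplemented buffer, and testing whether an inhibitor blocks that response requires no change in synthesis. The planned buffer is suitable, and neither a medium comparison nor a labeling arm is needed.

Band intensities will be quantified within the linear range by an analyst blinded to treatment, with all four groups represented on each gel. We will analyze the phosphorylated-to-total ratio using a model containing stretch, drug and their interaction, accounting for muscles taken from the same mouse. The stretch effect under each treatment and the interaction will be reported with 95% confidence intervals.

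If stretch increases the ratio with vehicle and rapamycin clearly reduces that increase, we will conclude that the drug inhibits stretch-induced mTOR signaling. The study will proceed in supplemented buffer.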